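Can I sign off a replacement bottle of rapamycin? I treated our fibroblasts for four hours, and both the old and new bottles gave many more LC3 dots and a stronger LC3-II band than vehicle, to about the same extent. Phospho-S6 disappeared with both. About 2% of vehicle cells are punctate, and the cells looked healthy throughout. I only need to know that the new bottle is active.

The dots you count are the balance between autophagosomes forming and lysosomes removing them. In cells with high basal autophagy, an active inhibitor can tip that balance towards removal and lower LC3, so demanding a rise can reject good drug. Your fibroblasts start at only 2% punctate, which leaves no large standing pool to clear, and the old bottle confirms that they respond with a rise. Read the result in the usual way. The new bottle matches the old one and switches off phospho-S6, so sign it off as active.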